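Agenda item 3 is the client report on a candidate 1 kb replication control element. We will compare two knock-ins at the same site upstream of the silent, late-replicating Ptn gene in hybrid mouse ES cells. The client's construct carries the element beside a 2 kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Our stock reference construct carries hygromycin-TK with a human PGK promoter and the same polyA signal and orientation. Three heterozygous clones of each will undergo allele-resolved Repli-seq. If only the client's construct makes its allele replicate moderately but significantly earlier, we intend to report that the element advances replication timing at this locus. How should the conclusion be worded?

Start with what Repli-seq will record, which is when the allele carrying an entire insert replicates relative to its untouched partner. To get from there to an effect of the 1 kb element, we have to account for everything else that differs.

Several possibilities are already handled reasonably well. The two parental chromosomes may have different timing, but targeting the same one in both sets cancels that. Three clones make a single odd clone an unlikely explanation. The reference also shows whether simply interrupting this site moves its timing. An extra kilobase of length is unlikely to matter by itself in a domain spanning hundreds of kilobases.

The promoters are harder to dismiss. Both are called PGK, but the mouse and human versions have different sequences and can differ in strength and in the factors they recruit in mouse ES cells. Active transcription and the chromatin that accompanies it can advance replication in a silent, late region. A moderate shift is therefore something the mouse promoter might produce alone, even if the human one does nothing. Hygromycin resistance in both sets does not settle this, because survival only shows that each makes enough marker.

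Notice that every clone with the element also has the mouse promoter. Statistical significance can establish that the constructs differ, but no number of these clones can tell us which part is responsible. That takes the client's own cassette with only the element removed.

Write: "The construct containing the element and mouse PGK hygromycin-TK advanced replication at Ptn relative to the human PGK reference; the element's contribution cannot be separated from the promoter difference." Attribute the advance to the element only after comparison with an otherwise identical, element-free mouse PGK knock-in. A promoter effect is unproven, but is a serious risk.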